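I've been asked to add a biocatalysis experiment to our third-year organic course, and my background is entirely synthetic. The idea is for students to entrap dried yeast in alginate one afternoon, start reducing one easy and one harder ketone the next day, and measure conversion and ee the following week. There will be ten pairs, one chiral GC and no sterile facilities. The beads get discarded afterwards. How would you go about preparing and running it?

I'd use ethyl acetoacetate as the easy ketone and acetophenone as the harder one. Both give mainly (S)-alcohol, though acetophenone conversion will be low. Supermarket yeast and clean glassware suffice.

Dissolve the alginate a day ahead. Per reaction, students mix 5 g yeast in 25 mL warm water with 25 mL of 4% alginate, drip it into 2% calcium chloride, cure for 30 minutes, rinse and refrigerate. Next day, add 100 mL of 10% sucrose, then 1 mmol ketone once bubbling starts. Avoid phosphate, which dissolves beads. Shake loosely covered at 30 °C for 48 hours, then have someone freeze samples for ethyl acetate extraction.

Twenty samples need roughly ten GC hours. Rehearse once, using borohydride racemates to confirm separation, as the hydroxy ester may need acetylating.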